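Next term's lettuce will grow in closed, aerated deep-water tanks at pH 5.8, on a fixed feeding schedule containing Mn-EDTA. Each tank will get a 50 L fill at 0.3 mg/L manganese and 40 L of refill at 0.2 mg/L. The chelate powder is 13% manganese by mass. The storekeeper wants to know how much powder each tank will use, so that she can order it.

Add up the scheduled manganese and divide by the powder's manganese fraction. Each addition requires volume times concentration, so

powder = (50 × 0.3 + 40 × 0.2) ÷ 0.13 ≈ 177 mg.

Solution bookkeeping misleads when it is read as plant uptake, because in aerated, closed deep-water lettuce about half the manganese supplied appears in neither crop nor liquid. The storekeeper, however, is counting what leaves the jar. On a fixed schedule, that amount is the same wherever the manganese goes afterward. Order 177 mg per tank.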